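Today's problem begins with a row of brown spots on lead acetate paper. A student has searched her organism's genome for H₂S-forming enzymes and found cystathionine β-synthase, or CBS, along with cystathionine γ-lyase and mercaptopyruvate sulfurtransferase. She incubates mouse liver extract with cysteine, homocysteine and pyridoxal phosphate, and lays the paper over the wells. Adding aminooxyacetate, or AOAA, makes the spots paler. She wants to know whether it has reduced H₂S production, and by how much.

You may remember that AOAA can push this measurement upward. That happens in bacteria when the supposed CBS is a cysteine synthase such as CysK, which combines sulfide with O-acetylserine. The likely explanation is that the drug stops this consumption while another enzyme goes on producing.

But look at what is in her wells. It is mouse liver. Mammals have no CysK or CysM, and their CBS is the real enzyme, which makes H₂S from the substrates she supplied. The ordinary reading is therefore right. Paler spots indicate less production, and she can measure the decrease in the usual way.

First, she puts equal amounts of protein into every well and holds the substrates, cofactor, pH and volume constant. She includes blanks without extract, because cysteine and pyridoxal phosphate can release a little sulfide without any enzyme.

Second, she sets up vehicle controls and a series of AOAA concentrations, all with the same preincubation. She repeats the series with extracts from separate animals.

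Third, she exposes the paper for the same time over every well, choosing a period during which the control spots are still darkening steadily. Saturated controls would make the inhibition look smaller than it is.

Fourth, she measures sulfide in parallel sealed reactions with methylene blue and a standard curve. She subtracts the blanks and expresses each rate per milligram of protein.

Fifth, she divides the treated rate by the control rate, subtracts that from one and multiplies by a hundred. That gives percent inhibition, which she plots against dose.

Finally, she reports the result as AOAA-sensitive H₂S production. The drug also inhibits cystathionine γ-lyase, so assigning the whole decrease to CBS would take an extract lacking CBS. For the question she asked, the dose curve is enough.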